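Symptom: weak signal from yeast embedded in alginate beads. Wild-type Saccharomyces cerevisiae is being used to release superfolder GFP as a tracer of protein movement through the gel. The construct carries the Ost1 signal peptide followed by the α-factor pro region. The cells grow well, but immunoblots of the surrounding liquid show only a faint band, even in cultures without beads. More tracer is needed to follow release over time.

Likely cause: the pro region is costing you product. It helps this GFP chiefly by rescuing posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. Although it also hastens ER exit, the hybrid loses more GFP to the vacuole through the sorting receptor Vps10. The same design works well in Pichia pastoris, where that loss is negligible.

Remedy: join Ost1 directly to mature GFP. Preserve signal peptidase cleavage, and drop the pro region, Kex2 site and spacer. Blot medium and cells from single-copy integrants of both designs, checking band size as well as strength.

If the signal stays weak: look for GFP inside vacuoles outlined with FM 4-64. If it is there and you can alter the strain, remove domain 1 of Vps10, then verify that carboxypeptidase Y remains intracellular.

Limits: experience differs between laboratories, so confirm the gain before casting more beads. A replacement tracer, even a fluorescent one, needs its own comparison of Ost1 alone, the hybrid and the complete α-factor leader for yield and processing.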